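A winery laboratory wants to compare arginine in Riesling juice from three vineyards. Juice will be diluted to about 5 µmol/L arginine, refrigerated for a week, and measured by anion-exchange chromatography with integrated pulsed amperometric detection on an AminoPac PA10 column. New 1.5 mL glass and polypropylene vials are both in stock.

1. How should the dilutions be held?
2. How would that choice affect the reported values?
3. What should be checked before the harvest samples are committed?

Answer 1. Put every dilution, standard and blank in polypropylene. Water in it gives only a slight, steady negative signal at arginine's position, whereas unwashed glass adds an overlapping peak.

Answer 2. Although adsorption might be expected to lower readings, glass raises them. It contributes roughly 0.6 µmol/L of apparent arginine at first and about 2.4 µmol/L after a refrigerated week. This juice could read about 50% high, and a fresh blank would reveal only a quarter of the excess. These figures describe one supplier's glass and may not carry over to another's.

Answer 3. Inject pure water from both vial types, fresh and after a week, alongside a low arginine standard. Glass giving no peak at arginine's position can be used. Otherwise, it can be soaked in detergent for 12 hours, rinsed thoroughly with pure water and dried at 80 °C. That cleans up fresh blanks, but its durability in storage is unproven, so both blanks need repeating. With polypropylene already in stock, the laboratory should use that.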